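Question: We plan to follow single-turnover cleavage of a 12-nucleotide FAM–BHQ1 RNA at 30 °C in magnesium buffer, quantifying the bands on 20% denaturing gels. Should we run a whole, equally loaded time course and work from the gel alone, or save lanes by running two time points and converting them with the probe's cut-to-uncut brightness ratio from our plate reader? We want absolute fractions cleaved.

Best answer: Your second option calibrates in one setting and measures in another. That quietly imports whatever was peculiar to the first setting. People erasing RNA methyl marks meet this when they borrow guide spacing from a long-reaching editor, then find that their own construct needs the guide directly over the mark.

What you would import is the darkness of intact probe in solution. If its band is brighter than that ratio allows, you will infer too much surviving substrate and too little cleavage.

Expect just that. Most BHQ1 quenching can vanish in these gels, probably because the quencher is chemically modified, and intact probe can give over half the product's signal per mole. The evidence is too narrow to supply a universal factor, so run the time course.

Scan before staining, subtract background, and fit product rise and substrate decay with one shared first-order rate constant. Divide the product's fitted total gain by the substrate's fitted total loss to get f. Convert product and substrate intensities with P/(P + f × S), and confirm that the denominator stays level across lanes.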